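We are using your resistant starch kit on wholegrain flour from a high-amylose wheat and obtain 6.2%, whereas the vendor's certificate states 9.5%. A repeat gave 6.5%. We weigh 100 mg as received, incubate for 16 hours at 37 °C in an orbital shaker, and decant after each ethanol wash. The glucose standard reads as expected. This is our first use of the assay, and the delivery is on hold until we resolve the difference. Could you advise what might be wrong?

The likeliest explanation is a difference in moisture basis, combined with some loss of starch during the assay or a difference in enzyme lot. Certificates commonly report on dry weight, and at a typical 12% moisture your results become 7.0 and 7.4%, closing roughly a quarter of the gap. Please measure the moisture and ask the vendor for their basis and method, since different digestion methods can give quite different values.

For the remainder, I would first suspect decanting, because the pellet contains the resistant starch and loosens easily. Centrifuge at 1,500 g or more for 10 minutes, then promptly remove the liquid with a pipette.

Next is incomplete dissolution, as high-amylose starch readily forms lumps in the 2 M KOH. Add it with the stirrer bar already turning, stir for the full 20 minutes in iced water, and avoid vortexing. Check that no lumps remain, then add the acetate buffer, followed immediately by the concentrated amyloglucosidase.

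Your shaker may also contribute. The standard 16 hour method uses linear shaking at 200 strokes per minute, with tubes lying along the direction of travel. Overly vigorous mixing can lower results, whereas settling raises them, so use a reciprocating bath if you can borrow one.

To separate these causes, run the flour in triplicate alongside the kit control nearest 9.5%, saving all the supernatants to measure digestible starch. A low control points to the procedure. If resistant plus digestible starch falls short of a separately measured total starch, material is being lost or left undissolved. If the sum agrees but the control is low, suspect overdigestion and check the shaking, temperature and timing.

Also ask which lot of pancreatic α-amylase the vendor used. Lots with the same labelled activity can give results as much as twofold apart on wholegrain wheat while kit controls stay on target. How often this happens is uncertain, so if your lots differ, run the flour with both side by side if possible, keeping the other reagents the same.

I would keep the delivery on hold for these checks. If the control is on target and the flour remains near 7% on a dry basis, the difference could be real or due to the vendor's method or enzyme lot, so do not reject it on that alone. In that case, send a split sample to an independent laboratory, agreeing the method, α-amylase lot and acceptance limit with the vendor beforehand.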